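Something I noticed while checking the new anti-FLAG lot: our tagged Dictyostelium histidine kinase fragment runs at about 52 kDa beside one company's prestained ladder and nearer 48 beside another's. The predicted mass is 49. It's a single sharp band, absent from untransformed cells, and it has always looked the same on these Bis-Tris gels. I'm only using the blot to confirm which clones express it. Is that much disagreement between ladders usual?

Yes, that's entirely usual. The dyes on prestained markers change how the proteins migrate, and each company assigns its own apparent sizes, so disagreement of 5 to 10% is common. Your readings of 48 and 52 kDa sit either side of the predicted 49.

A single sharp band of about the right size that's absent from untransformed cells is just what you need to call a clone positive, and it shows the new antibody lot is working. Carry on screening, stick to one ladder, and note which it was. If you quote a size, use the manufacturer's chart for Bis-Tris gels with your running buffer (MES or MOPS), since the values printed most prominently are often for Tris-glycine.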